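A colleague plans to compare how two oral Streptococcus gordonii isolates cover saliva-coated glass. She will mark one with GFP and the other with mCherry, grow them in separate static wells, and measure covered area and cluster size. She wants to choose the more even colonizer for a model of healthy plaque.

Her images will come from transformed cells, so they will record each isolate together with whatever labeling did to it. In S. mutans sucrose biofilms, an isolate can grow as a lawn with a GFP construct yet aggregate with an mCherry construct. Whether S. gordonii does likewise needs checking. She should grow each labeled strain alongside its unlabeled parent in three independent antibiotic-free cultures, confirm fluorescence, and compare at least five brightfield fields per sample. For any consistent mismatch, she should try the other reporter and recheck, then choose her colonizer from strains that match.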